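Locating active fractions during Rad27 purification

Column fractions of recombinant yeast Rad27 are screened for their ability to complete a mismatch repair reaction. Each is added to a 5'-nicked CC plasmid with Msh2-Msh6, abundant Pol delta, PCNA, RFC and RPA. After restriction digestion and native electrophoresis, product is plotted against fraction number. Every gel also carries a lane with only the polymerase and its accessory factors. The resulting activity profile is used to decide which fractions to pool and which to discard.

Pol delta's strand-displacement background nearly disappears when Msh2-Msh6 slightly exceeds PCNA. Inactive fractions should therefore fall below the polymerase-only lane, and using that lane as a cutoff would discard useful material.

1. Start at 1.3 moles of Msh2-Msh6 per mole of PCNA trimer and titrate, because the ratio needed may vary with conditions.
2. Run the polymerase mix alone, with Msh2-Msh6, with known Rad27, and with both. Product should fall with Msh2-Msh6 and recover with both, which validates the screen.
3. Add excess PCNA to a duplicate suppressed reaction. Returning product shows that the mix is functional.
4. Subtract the lane containing Msh2-Msh6 and matched column buffer from each fraction, since this is the background those reactions share.
5. Record total cut DNA, but pool on mature product with both fragments at normal size. One slow fragment indicates an unremoved displacement flap.
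6. Test the pool with a mispair-binding Msh2-Msh6 mutant before calling its activity mismatch-directed. That mutant still suppresses through PCNA but should not support Rad27-coupled repair.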